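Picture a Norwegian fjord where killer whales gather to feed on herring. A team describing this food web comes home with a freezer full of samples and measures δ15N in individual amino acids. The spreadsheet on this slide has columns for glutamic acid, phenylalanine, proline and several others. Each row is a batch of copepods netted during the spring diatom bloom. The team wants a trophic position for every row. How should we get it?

We normally use glutamic acid and phenylalanine, a pair that reads too low in killer whale skin because its gap grows less than assumed. There we might try proline, checking it against known diets because laboratories report mixed success. But look at what was sampled. These are copepods in an algal food web, just the sort of consumer the standard equation suits. Whales swimming nearby change nothing about their metabolism. So go ahead with TP = 1 + (Glu − Phe − 3.4)/7.6, and check it against the expectation that grazers sit near two.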